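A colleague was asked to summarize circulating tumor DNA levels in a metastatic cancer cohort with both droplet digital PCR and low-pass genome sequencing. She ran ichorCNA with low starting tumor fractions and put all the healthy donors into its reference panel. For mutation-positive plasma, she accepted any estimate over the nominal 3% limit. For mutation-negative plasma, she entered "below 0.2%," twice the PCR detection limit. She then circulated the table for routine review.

Both reporting rules need revision, because each substitutes a nominal limit for a measurement.

First, restore the sequencing estimates for the negative samples. Failure to detect one driver, even a tissue-confirmed one, is compatible with abundant tumor signal elsewhere. Her rule could record a heavily burdened patient as nearly clear.

Second, replace the 3% cutoff with a floor measured in this dataset. This is the change on which everything else depends. Even low-purity settings and 6× depth can leave ichorCNA hovering around 5%, although many datasets do descend below 3% or to zero. She should rebuild the panel with some donors left out, then score those donors together with patients whose low burden is known from separate evidence. Donors alone may set the bar too low. She should also correlate the two assays within each quartile of positive allele fractions. If sequencing estimates flatten as PCR values fall, the flat portion should be marked unquantifiable. Zeros need a note that tumor DNA may still be present.

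Third, list negatives well above that floor as possible PCR misses, and examine them against tissue copy number, earlier and later draws, and clinical history. For each, evaluate exp(−300 × nanograms assayed × expected allele fraction), taking roughly half the tumor fraction as the expected value. If this chance of sampling nothing is minute, insufficient DNA is not the explanation, though the cause may stay unknown. Agreement from a second copy number tool would not settle it, since both use the same reads.

Finally, if she needs numbers under the floor, she can fit a random forest to PCR allele fractions. Its inputs are arm-level aneuploidy summaries, weights from a normal mixture of fragment lengths, and the first two principal components of GC-corrected short-to-long ratios (100–150 bp over 151–220 bp) in 5 Mb bins. Predictions are allele fractions, about half the tumor fraction for diploid heterozygous mutations. She should test on wholly excluded patients, report low-range accuracy separately, and make no claims for early disease, residual disease or tumors with little aneuploidy.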